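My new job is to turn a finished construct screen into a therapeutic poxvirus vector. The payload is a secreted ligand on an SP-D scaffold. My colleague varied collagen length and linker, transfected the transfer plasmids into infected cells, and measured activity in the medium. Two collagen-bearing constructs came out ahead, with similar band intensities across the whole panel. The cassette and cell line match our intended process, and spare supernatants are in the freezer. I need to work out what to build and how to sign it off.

It is tempting to build the top construct and keep the second in reserve. But those even bands show only what plasmids deliver. Once in the viral genome, collagen-bearing fusions can be poorly expressed despite an unchanged cassette and cell line, and my top two would share that weakness.

So I will make the best collagen-free construct at the same time as the leader. It should retain the N-terminal peptide and coiled coil, and will probably be the version with the flexible linker.

With sequenced, titred stocks, I will run parallel infections at one multiplicity and one harvest time. I will score each supernatant by the dilution factor giving a set, unsaturated response, including the freezer samples to see whether the ratio between designs has shifted. A reducing blot against a common epitope will help separate low yield from poor function.

Sign-off goes to the recombinant with the highest reproducible activity per volume, provided it replicates like empty vector. I tentatively expect better expression without collagen, but the evidence covers only one strain and partner, so my infections must decide.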